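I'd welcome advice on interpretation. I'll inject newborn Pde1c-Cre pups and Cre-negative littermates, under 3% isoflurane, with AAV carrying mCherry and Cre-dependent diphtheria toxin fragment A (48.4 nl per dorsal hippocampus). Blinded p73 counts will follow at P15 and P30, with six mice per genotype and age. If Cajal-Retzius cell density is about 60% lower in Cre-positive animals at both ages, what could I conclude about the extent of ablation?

Counting survivors after viral ablation is simplest in adult tissue, where the target population is stable, the structure has stopped growing and there is time for the toxin to be expressed. Your material differs, because Cajal-Retzius cells die naturally over the first postnatal weeks while hippocampal growth dilutes the rest. However, your age-matched littermates undergo both changes, and enough of these cells persist in the hippocampus for AAV to act and for you to count them. Nuclear p73 also identifies survivors independently of the virus. For growth alone to explain your result, the counted region would have to be two and a half times larger in carriers, which is implausible.

You might also wonder whether the injection kills these cells regardless of Cre, through needle injury, vector toxicity or leaky toxin expression. Both genotypes receive the same virus and anaesthetic, so a shared proportional loss cancels in the ratio. It would matter only when comparing with untouched animals. For illustration, if controls lost 10% of their cells, carriers would be 64% below normal, and even a 20% loss would make that only 68%. It would take extensive damage to alter the picture, which is unlikely with such a small volume and a Cre-dependent construct. Fragment A also lacks the receptor-binding domain needed to enter neighbours efficiently when a cell dies.

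You could therefore conclude that Cre-dependent ablation reduced Cajal-Retzius cell density by about 60% in the sampled dorsal hippocampus, relative to injected littermates. The ablation is substantial but partial, established by P15 and sustained at P30, with about 40% of the control density remaining and no evident recovery or further proportional loss. The counts would not tell you when before P15 the cells died, or how far depletion extends beyond the sampled region.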